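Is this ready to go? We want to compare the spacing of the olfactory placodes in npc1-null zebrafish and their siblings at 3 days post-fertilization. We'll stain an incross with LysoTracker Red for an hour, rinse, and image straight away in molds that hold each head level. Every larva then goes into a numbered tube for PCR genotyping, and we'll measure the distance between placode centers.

Head tilt is the first worry with any distance measurement, and your molds take care of it.

You are also imaging a shared label before it has had time to clear, which can conceal a difference between groups. Freshly stained npc1 mutants look much like their siblings, and picking them by eye requires about two hours in dye-free water, after which their placodes alone remain bright.

For that to mislead you, however, brightness would have to decide which larvae are kept or what they are called. You keep them all, and PCR supplies the genotypes. The fish may well look equally bright, but that won't move the centers of their placodes, and you need those landmarks visible in everyone. Go ahead and image directly after rinsing, match each image to its tube, and compare the distances by genotype.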